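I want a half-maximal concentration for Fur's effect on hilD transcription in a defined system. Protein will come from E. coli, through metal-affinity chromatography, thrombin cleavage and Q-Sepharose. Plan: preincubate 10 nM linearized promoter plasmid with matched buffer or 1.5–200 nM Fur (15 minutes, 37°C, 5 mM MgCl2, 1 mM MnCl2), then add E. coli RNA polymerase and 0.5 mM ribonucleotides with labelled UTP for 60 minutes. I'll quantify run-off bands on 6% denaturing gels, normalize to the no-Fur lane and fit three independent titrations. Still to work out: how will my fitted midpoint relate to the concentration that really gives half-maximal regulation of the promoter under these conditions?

The fitted midpoint should be a fair estimate of the total Fur concentration giving half-maximal regulation under these conditions, provided the curve reaches a plateau within the range tested.

Could ribonuclease or another inhibitor carried in with Fur bend the top of the curve? It would have to survive two different chromatographic separations and remain active after dilution to at most 200 nM Fur, which is only roughly 3 µg/mL as monomer. That is unlikely, and appreciable degradation would show as smearing beneath the run-off band on the gels already planned. Matched buffer accounts for salts and other storage components.

Manganese is in large excess, so metal supply will not limit the titration, and the preincubation lets Fur bind before polymerase arrives. With 10 nM template, DNA can take up a substantial share of the protein at low doses, so the midpoint is an EC50 for this assay and should not be read as a dissociation constant. I will fit each titration separately and report the mean and spread, stating whether Fur is counted as monomer or dimer.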